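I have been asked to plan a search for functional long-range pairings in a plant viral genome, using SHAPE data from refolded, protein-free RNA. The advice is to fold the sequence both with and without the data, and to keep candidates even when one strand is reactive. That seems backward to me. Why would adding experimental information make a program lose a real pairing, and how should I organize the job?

The data describe what is in my tube, and some functional pairings are largely unformed there. SHAPE measures flexibility averaged over the population, without naming partners. A helix present in few molecules contributes little, so its strands look reactive or fit other partners, and the restraints favor models without it. That accounts for at least part of the loss. Whether such helices are absent because of refolding, missing proteins or transient pairing is unsettled, but my procedure is the same in each case.

In refolded tomato bushy stunt virus RNA, the restrained fold finds some functional pairings spanning 1 kb or more and omits others. Suboptimal sampling and small parameter changes do not bring them back. For another genome, I'll allow for the same gaps without presuming them.

First, I'll fold with restraints, using a slope of 2.6, an intercept of −0.8 kcal/mol and unlimited pairing distance. Second, I'll repeat the run, changing nothing except removing the restraints. Third, I'll pool the long-range helices of the two optimal structures. The restrained set stays because it includes functional helices that thermodynamics alone misses. The extra fold is cheap but gives only partial recovery; its value rests on one known pairing, and its false-lead rate is unknown.

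Fourth, I'll compare the pool with any known or covarying pairings. If some are absent from both folds, the first things to try are freeing any forced terminal structures and running a pseudoknot-aware or direct complementarity search.

Fifth, I'll use reactivity to help order the work, while retaining candidates with reactive strands or rival partners.

Finally, I'll disrupt each strand separately and combine the changes to restore complementarity. Weak effects get retested under competition, which can reveal defects hidden in a solo assay. I'll call a pairing functional when disruption impairs activity and compensation restores it.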